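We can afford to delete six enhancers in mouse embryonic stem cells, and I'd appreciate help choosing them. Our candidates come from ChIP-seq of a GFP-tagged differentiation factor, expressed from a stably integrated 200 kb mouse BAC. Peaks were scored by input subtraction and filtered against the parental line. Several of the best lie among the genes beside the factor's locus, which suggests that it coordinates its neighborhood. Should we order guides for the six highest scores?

Rebuild the ranking before ordering, because those neighboring candidates may lie within the BAC's sequence. Its reads map to the native locus regardless of insertion site. Even one added copy raises autosomal coverage 1.5-fold, and subtraction carries that multiplier into any background difference. The parental line has no such boost, so false peaks can survive your filter and use up your deletions.

Look up both ends of the clone, or locate them from the raised input coverage in the tagged cells. Compare its peak count with adjacent 200 kb windows and with total peaks × clone length / mappable genome size.

By default, make every peak between those ends ineligible, however high or repeatable its score. Build the motif from the rest of the genome. Readmit a candidate only with independent backing, for example a sharp summit over a strong motif that is uncommon in random, equally sized windows of the clone. You may lose a real site this way, so record the others as unresolved.

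Then link the eligible peaks to genes and pick your six. The cluster alone is no evidence of neighborhood regulation.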